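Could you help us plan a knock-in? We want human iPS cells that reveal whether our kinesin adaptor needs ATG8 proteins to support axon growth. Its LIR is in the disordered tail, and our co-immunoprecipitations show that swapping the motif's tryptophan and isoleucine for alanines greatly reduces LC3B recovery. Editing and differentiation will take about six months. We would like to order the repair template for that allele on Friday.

Ordering now could give you normal axons and a false verdict that ATG8s are unnecessary. Your allele may have lost LC3B while retaining enough other paralogs to function. Choose it by transfection first.

Alongside your substitution, construct a deletion running from one residue before the tryptophan to eight after it, preserving any targeting signals. This also removes flanking residues that might maintain binding.

Next comes the deciding experiment. Pull down FLAG-tagged wild type and both mutants with GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, using p62 to verify the baits. Normalize recovery to input and captured bait, then to wild type. An allele qualifies when every wild-type interaction falls sharply and consistently without changes in abundance, distribution or turnover.

If your substitution qualifies, as many do, order it. If only the deletion does, edit both and compare growth. If neither does, reconsider the boundaries or another motif. Experience with such deletions is slim, so confirm that kinesin binding survives and cross-check with individual paralog knockdowns.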